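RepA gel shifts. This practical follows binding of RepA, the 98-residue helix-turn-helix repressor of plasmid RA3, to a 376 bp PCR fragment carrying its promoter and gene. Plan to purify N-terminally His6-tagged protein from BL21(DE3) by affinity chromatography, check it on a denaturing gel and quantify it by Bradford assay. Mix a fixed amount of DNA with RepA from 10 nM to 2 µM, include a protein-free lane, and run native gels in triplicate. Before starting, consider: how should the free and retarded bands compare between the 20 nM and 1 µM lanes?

I start from the binding equilibrium: with DNA fixed, more RepA should move more of the fragment into slower complexes. A helix-turn-helix repressor offered its own promoter has good reason to bind, and 20 nM to 1 µM is a fiftyfold increase.

If I reached a wrong conclusion despite a clean protein gel and a good protein-free lane, the likeliest unseen cause would be general stickiness, since neither check distinguishes operator binding from binding to any DNA. At 1 µM, some extra loading along 376 bp is plausible. For that to explain the whole shift, though, RepA would need to have almost no preference for its own promoter, which seems unlikely. It would also add to retardation at high concentration, leaving the direction of the comparison unchanged. An unrelated fragment or unlabelled competitor would be needed to claim sequence specificity, but not to predict these lanes.

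I also consider that Bradford measures total protein, so inactive molecules or interference from the tag could make the effective concentration lower than stated. A severalfold error would move the midpoint, but erasing the contrast would take a largely inactive preparation, and nothing here suggests one.

I therefore expect the 20 nM lane to show a strong free band with a faint or partial retarded band. At 1 µM, the free band should be much weaker or gone, with most DNA retarded, possibly as several slower complexes. The exact proportions depend on the affinity and the amount of DNA used.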